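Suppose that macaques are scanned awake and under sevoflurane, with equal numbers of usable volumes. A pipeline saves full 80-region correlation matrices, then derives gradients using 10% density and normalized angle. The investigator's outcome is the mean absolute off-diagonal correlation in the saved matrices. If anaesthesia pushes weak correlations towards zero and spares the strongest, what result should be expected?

Unequal scan lengths could bias absolute correlations, but the volumes are matched. The pipeline does, however, contain a cutoff and a compressive rescaling, which can hide changes among small values. This probably explains why default gradient range can miss anaesthetic effects that cosine similarity or 50–90% density detects.

For that to happen, the measurement must pass through those operations. Here it is taken from matrices saved before either one. All 3,160 region pairs contribute, including the weak ones, so no choice of kernel or density can touch the outcome.

Expect a lower mean under anaesthesia. Leave the pipeline as it stands, average the absolute correlations for each scan, and compare states within animals.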